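Dear student,

A tube full of amyloid fibrils can barely brighten the dye meant to detect them, if they grew alongside an amphipol polymer. Possibly the polymer blocks the dye's grooves, for electron microscopy still shows plenty of fibrils.

The receptor Siglec-1 also escapes counting. Sugars on its own cell shield it from one tightly binding antibody, while another antibody is hardly affected by them. In both cases, a sample's condition changes what one probe can see.

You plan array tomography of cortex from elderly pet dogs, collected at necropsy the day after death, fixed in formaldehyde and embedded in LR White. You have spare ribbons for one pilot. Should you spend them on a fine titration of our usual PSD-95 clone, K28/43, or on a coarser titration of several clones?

The first choice stakes everything on a single site surviving unfamiliar handling, and losing that site looks like losing the protein. K28/43 could be your dim dye, and you would blame old age for the missing synapses.

Take the second. K28/43 works in mouse and surgical human cortex but almost wholly fails in autopsy cortex, where K28/77, K28/74 and K28/37 work. Masking is only a possible explanation, and dogs need their own test. Run all four on serial 70 nm sections from several dogs, with synapsin and an independent PSD-95 antibody. Keep the clone that best combines synapses detected per volume with a high share of puncta at synapses.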